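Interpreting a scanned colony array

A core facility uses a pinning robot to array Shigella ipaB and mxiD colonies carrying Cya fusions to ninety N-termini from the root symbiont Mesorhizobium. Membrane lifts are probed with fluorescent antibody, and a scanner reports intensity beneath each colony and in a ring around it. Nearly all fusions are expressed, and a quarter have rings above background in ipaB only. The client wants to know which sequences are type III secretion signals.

Let T be the amount of fusion made and f the fraction exported. In a simple model, ring intensity above background is kfT, where k describes spreading and capture on the membrane. Because k is unknown, a ring can be undetectable even when f is substantial. Fluorescence beneath the colony confirms only expression. Every ringless fusion therefore needs f measured in liquid culture, where exported protein can be collected.

Separate exponential cultures of both strains, concentrate the supernatants about 25-fold, and immunoblot for Cya. If the supernatant lane represents c times as much culture as the pellet lane, its unsaturated intensity S is proportional to cfT. Pellet intensity P is proportional to (1 − f)T. Eliminating T gives

f = (S/c)/(S/c + P).

Thus a huge T can make S visible while f is negligible, so a band alone proves little.

The model assumes intact, secreting cells, so verify for each construct that cAMP receptor protein is retained and ipaB releases IpaD. Call a signal when f is clearly raised in ipaB only. Lacking a validated threshold, calibrate against known secreted and non-secreted fusions.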